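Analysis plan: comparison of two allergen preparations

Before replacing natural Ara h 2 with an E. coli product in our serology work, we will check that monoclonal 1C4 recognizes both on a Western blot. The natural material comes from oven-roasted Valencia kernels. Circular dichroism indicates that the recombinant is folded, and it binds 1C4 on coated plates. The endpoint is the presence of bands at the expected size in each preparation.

Both preparations will be reduced before electrophoresis by heating in SDS sample buffer with 75 mM DTT (95 °C, 10 minutes). We will load 2 µg of each and apply 1C4 diluted 1:1,000, expecting a natural doublet around 16–18 kDa.

Preserving disulfides on the strength of plate binding could make the kernel protein appear absent, since 1C4 can overlook it entirely when unreduced. The recombinant reacts in either state and would give no warning. As this behavior is known only qualitatively, separate unreduced lanes will document it locally, but blanks there will not count against identity.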